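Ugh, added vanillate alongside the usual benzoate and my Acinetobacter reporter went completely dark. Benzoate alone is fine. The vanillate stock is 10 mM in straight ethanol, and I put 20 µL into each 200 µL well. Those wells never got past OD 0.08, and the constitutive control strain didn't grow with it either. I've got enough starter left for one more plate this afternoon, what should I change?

It's almost certainly the ethanol. You added about 10%, enough to stop Acinetobacter growing, which explains the control too. For this afternoon:

1. Remake the stock in water at 10 mM. For vanillic acid, add about one equivalent of NaOH to dissolve it, adjust to pH 7 and filter. Alternatively, use 1 µL of 200 mM in DMSO per well, with matched solvent controls.
2. Keep benzoate constant and test 0, 0.1, 0.3 and 1 mM vanillate with both strains, plus untreated and vanillate-only wells.
3. Include benzoate with 20 µL of plain ethanol. No growth there confirms the cause.

If you can't remake the stock, use 2 µL (0.1 mM, 1% ethanol) and match the ethanol throughout, since Acinetobacter can use it as a carbon source.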